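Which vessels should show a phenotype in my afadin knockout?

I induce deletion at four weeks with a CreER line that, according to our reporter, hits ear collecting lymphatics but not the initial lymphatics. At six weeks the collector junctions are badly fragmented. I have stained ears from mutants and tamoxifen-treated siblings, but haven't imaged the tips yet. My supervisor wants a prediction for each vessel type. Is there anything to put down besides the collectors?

Yes, put down possible button disorganization in the initial lymphatics. A reporter shows where deletion happens, and damage can extend further. Two weeks is enough for untargeted capillaries feeding badly disrupted collectors to develop irregular VE-cadherin, without any extra insult. That expectation rests on juvenile ear images after Efnb2 loss, so you will have to check it for afadin.

Find the tips by their blind ends and trace them toward valved vessels, because LYVE1 can turn up on mutant collectors. Measure button length, spacing and orientation, summarize per mouse, and take your normal range from the siblings. Above all, don't use the mutant's reporter-negative tips as the baseline, since they may be affected too. Gaps between buttons are normal and shouldn't be scored as breaks.

If the tips are abnormal, confirm that they escaped recombination, look earlier to see whether collectors fail first, and test tracer drainage. Such a result would also mean that a pan-lymphatic knockout can't prove capillaries need afadin themselves. For that, you need local deletion with healthy collectors.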